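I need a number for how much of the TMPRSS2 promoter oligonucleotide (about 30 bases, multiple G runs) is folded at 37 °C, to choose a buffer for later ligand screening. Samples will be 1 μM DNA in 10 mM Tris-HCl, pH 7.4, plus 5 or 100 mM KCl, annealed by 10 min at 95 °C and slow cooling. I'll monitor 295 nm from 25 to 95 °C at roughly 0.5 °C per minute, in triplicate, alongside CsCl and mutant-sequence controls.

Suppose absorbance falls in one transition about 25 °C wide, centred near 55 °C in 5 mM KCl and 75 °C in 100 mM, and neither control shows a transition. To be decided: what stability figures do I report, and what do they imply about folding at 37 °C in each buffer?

The annealed strand can end up as a quadruplex, an unfolded chain or a multistrand assembly. At 1 μM, intramolecular folding is favoured, and the potassium-dependent fall at 295 nm, absent from both controls, indicates quartet unstacking. Several folds may contribute, so the result describes their combined population.

During heating, Tris drifts to roughly pH 6 at 75 °C, but guanine quartets are little affected in that range. Unfolding could also lag behind the ramp, particularly in high potassium. However, the midpoints lie 18 and 38 °C above the temperature of interest, so an error of a few degrees would not change the conclusion. A cooling trace would show whether they are equilibrium values.

Converting absorbance to fraction folded assumes that the lower baseline represents fully folded DNA. Treating the 25 °C width as the 10–90% interval of a two-state transition gives a rough unfolding enthalpy of 160–180 kJ/mol.

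The figures to report are apparent melting temperatures of 55 °C in 5 mM KCl and 75 °C in 100 mM. They imply roughly 95–97% folded and over 99% folded, respectively, at 37 °C, as model-based estimates. Either buffer provides folded target, with 5 mM leaving more room to measure ligand-induced thermal shifts and 100 mM better approximating cellular potassium.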